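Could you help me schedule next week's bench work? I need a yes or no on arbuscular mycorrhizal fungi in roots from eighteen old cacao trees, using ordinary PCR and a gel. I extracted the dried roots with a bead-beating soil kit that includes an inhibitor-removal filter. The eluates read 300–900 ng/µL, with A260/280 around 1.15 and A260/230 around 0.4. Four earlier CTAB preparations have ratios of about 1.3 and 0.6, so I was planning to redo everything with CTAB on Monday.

Spend Monday amplifying the kit extracts you already have. Their ratios tell you that other compounds absorb ultraviolet light, but they cannot tell you whether those compounds stop Taq after dilution. A short, multicopy target needs very little DNA, and your kit includes a step meant to remove inhibitors. CTAB preparations can have slightly better ratios and still give nothing, so switching could cost you a week and leave you worse off.

1. Dilute an aliquot of each extract to a nominal 20 ng/µL. The factor is the reading divided by 20, which means 15-fold to 45-fold for yours. The readings probably exaggerate the DNA, but they provide a workable starting point.
2. Put 2 µL into a 25 µL Taq reaction containing 1 µM each of AMV4.5NF and AMDGR. Include a no-template control and a known positive.
3. Run 35 cycles of 95 °C for 45 seconds, 58 °C for 45 seconds and 72 °C for 60 seconds.
4. Keep every extract that gives a distinct band near 300 bp while the no-template lane stays blank. Faint, much smaller products are probably primer dimers.
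5. Repeat failures with both more and less template, and spike a parallel reaction with DNA known to amplify. If the spike fails there but works alone, the extract is inhibitory. If it works in both, suspect too little target.

Replace only the extracts that these checks show you need to replace. Predigestion with proteinase K and β-mercaptoethanol improves ratios, but it roughly doubles extraction time and has not been shown to improve detection.

The support for this advice is limited and comes from colonised coffee roots, so try a few cacao extracts first. Sequence a band to confirm its identity, and be cautious about negatives, because weak colonisation might be missed.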